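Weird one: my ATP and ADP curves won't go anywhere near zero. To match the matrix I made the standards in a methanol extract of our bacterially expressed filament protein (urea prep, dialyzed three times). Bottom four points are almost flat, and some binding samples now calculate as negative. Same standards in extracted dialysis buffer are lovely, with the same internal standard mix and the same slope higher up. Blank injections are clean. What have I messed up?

Most likely your protein brought its own ATP and ADP from the bacteria, so your matrix isn't blank. Nucleotide-binding proteins can hold on through repeated dialysis, and even urea if unfolding is incomplete or assemblies survive. That background swamps your lowest spikes and raises the intercept, so any sample containing less nucleotide than the matrix calculates as negative. The matching slopes and clean buffer curve argue against suppression or contaminated internal standard.

To confirm, extract protein with no added nucleotide at three amounts, say 0.5, 1 and 2 times your usual, keeping final volume and internal standard constant. ATP and ADP should scale with protein. Check retention times and qualifier ratios too. If those disagree with the standards, suspect a coeluting interference from the prep, and change the gradient or transition.

For the next run:

- Calibrate in extracted dialysis buffer, which your matching slopes support. You can reprocess the existing samples this way if that curve ran in the same batch.
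- Include unspiked protein from each prep, plus low and high spikes to check recovery after subtracting the background. Make the low spike at least comparable to that background.
- Take a protein-only control through the whole binding procedure, and report it alongside the totals. Subtraction gives net gain, which underestimates binding if added nucleotide replaces what was already there.
- If you need to measure that exchange, use labeled ATP with a different mass from your internal standard.

If you need empty protein, try washing it on a column under fully denaturing conditions before refolding. Check that it still assembles, since some filament proteins are unstable without nucleotide.

Keep the odd curve, because it is effectively a standard addition experiment. On linear axes, intercept divided by slope estimates the endogenous concentration. Convert that to moles per mole of protein: ATP plus ADP at or below about one per subunit fits retained nucleotide.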